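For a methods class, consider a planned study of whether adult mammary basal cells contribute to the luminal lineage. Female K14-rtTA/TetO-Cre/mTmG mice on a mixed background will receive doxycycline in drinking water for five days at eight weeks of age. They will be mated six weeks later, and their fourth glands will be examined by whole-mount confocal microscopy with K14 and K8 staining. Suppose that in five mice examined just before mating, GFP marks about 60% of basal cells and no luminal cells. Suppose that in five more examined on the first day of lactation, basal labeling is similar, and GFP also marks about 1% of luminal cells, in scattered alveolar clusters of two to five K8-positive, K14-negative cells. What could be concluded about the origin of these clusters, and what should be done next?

Do these clusters show that basal cells became luminal? That is the tempting reading, but GFP records only that Cre acted in a cell or its ancestor at some time.

Could I be mistaking basal membranes for luminal labeling? Myoepithelial processes wrap around alveoli, but groups of outlined K8-positive, K14-negative cells in confocal sections make that unlikely. Could doxycycline have lingered? Even assuming a generous two-day half-life, six weeks allows 42/2 = 21 halvings, so I dismiss that.

Could a few luminal cells have been labeled initially and missed? If I assume that 10,000 were scored, 1% labeling would have yielded 100 positives. With only 200 scored, the expected two could be missed. The baseline is persuasive only if sampling was deep, and rare alveolar progenitors could still expand disproportionately.

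What does cluster size tell me? Assuming luminal cells expand twentyfold during pregnancy, a founder labeled beforehand should leave about twenty descendants. Two to five cells represent only one or two doublings, which suggests a late event. With fivefold expansion or dispersal of clones, however, that argument disappears, so it is only a hint.

What late event could produce them? A labeled basal cell might change fate. Alternatively, doxycycline-independent Cre expression might label a luminal cell directly during pregnancy. Both predict small scattered clusters and unchanged basal labeling. The premating mice cannot exclude leak that appears only in pregnancy, and absent K14 staining says nothing about ancestry.

Where does that leave me? I conclude that labeled luminal cells became detectable during pregnancy, with their origin unresolved. I would next take triple-transgenic littermates that never receive doxycycline to the first day of lactation, alongside induced mice, scoring thousands of luminal cells per animal blind. Similar cluster frequencies would indicate leak, while clusters confined to induced mice would support, without proving, a basal origin. I lean toward leak, with modest confidence, because adult mammary lineages are largely self-maintaining.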